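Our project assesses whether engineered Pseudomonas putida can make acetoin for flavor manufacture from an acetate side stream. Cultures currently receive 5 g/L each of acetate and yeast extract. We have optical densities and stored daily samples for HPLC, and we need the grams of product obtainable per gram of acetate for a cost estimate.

The extract weighs as much as the intended feedstock and could supply nearly all the acetoin. We will subtract matched acetate-free titers, counting any butanediol, and divide by acetate consumed. Since that cannot create missing conversion, we will also test extract-free, buffered mineral medium with vitamins and one starting addition of 0.9 g/L aspartate. This recipe comes from E. coli, where hosts lacking ldhA and adhE are preferred, and is unproven in Pseudomonas. We will therefore include zero, half and double doses, each with its own blank, and cost the smallest that sustains net output.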